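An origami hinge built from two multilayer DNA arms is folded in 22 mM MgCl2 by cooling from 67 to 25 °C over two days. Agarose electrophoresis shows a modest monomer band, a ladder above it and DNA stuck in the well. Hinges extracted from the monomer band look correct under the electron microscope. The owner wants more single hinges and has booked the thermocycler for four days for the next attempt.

A hasty diagnosis of misfolding would lengthen the anneal and probably worsen the ladder.

**Why might extra time hurt?** Complex origami can fold within 1–4 hours, sometimes above 60 °C. Afterwards, warmth seems mostly to encourage clumping.

**How do you find when this hinge folds?** Denature it, then follow 350 nm light scattering while cooling one degree every half hour. Note which steps rise strongly and when each plateaus.

**What should you run?** Hold 67 °C for 15 minutes, visit only those steps for their plateau times, chill promptly to 4 °C, and recheck the gel.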